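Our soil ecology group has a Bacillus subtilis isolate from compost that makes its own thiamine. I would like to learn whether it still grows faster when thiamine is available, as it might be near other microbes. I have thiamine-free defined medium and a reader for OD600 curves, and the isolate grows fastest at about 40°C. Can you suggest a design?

The natural first try is a comparison with and without thiamine at 40°C, but a vitamin that a bacterium can make may help only away from its optimum. Run both treatments at, say, 28, 40 and 47°C, using washed, heavily diluted cells. At each temperature, compare doubling times, calculated as ln2 over the exponential-phase slope of ln(blank-corrected OD) against time. This advice comes from biotin in Staphylococcus aureus, where cooling can expose a benefit. Findings differ between laboratories and may not extend to thiamine, so repeat any difference with fresh cultures.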